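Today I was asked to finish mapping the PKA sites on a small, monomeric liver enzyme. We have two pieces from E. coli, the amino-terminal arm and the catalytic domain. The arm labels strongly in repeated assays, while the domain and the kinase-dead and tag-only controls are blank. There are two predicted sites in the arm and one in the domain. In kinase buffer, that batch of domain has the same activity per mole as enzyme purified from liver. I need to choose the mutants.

Normally one drops the blank domain and mutates the labeled piece, which goes wrong when a domain misfolds in bacteria and hides a real site. That is a worry with a poorly soluble preparation, or one whose only credential is a tidy gel band. In those cases I would test shorter pieces around the site before giving up on it.

Here, though, the very batch that failed to label is as active as the liver enzyme, in the same buffer used for labeling. It must be essentially all folded, so PKA has already been offered that site in its working conformation. Cutting the domain up might produce a signal merely by uncovering a residue that is normally buried.

I'll take the negative at face value and proceed with the arm. I need each single alanine mutant and the double, assayed beside the wild type, with background subtracted and signal expressed per mole of substrate. If the double loses its label, I'll look for those phosphates on the liver protein by mass spectrometry.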